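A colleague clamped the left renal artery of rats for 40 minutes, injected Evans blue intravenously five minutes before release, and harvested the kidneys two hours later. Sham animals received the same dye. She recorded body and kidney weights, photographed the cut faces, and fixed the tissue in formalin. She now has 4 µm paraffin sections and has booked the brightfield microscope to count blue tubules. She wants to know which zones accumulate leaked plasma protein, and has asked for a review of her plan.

The detail that matters is that these are thin paraffin sections viewed in brightfield. Leaked Evans blue can be invisible in them even when the whole kidney was dark blue, while vessels and red cells keep their color. Her count could report almost no leak where albumin is widespread, and omitting the counterstain would not rescue it.

She should map the leak by immunostaining for albumin. After dewaxing, antigen retrieval and quenching of endogenous peroxidase, she can start with rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum overnight at 4 °C. Peroxidase-conjugated secondary follows at 1:400 for 50 minutes, then diaminobenzidine (DAB) for five minutes and hematoxylin for one. She should adjust retrieval and dilution until sham staining is light and confined to vessels and small tubular droplets. Injured tissue needs no-primary and DAB-only controls, because trapped red cells and heme casts develop DAB without antibody.

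A tubule counts as positive if its lumen is brown or its cytoplasm is diffusely stained. Vessel contents and small reabsorption droplets do not count. She should report the percentage of positive tubules in each zone, including the corticomedullary boundary. The result should agree with the blue parenchyma in her photographs and with a rise over shams in 100 × kidney weight / body weight.

An adjacent unstained section will show where blood returned. Blue red cells arrived during reperfusion, whereas unstained ones were already there. Distended vessels packed with blue cells suggest trapping. Unstained glomeruli and capillaries suggest failed reflow and say nothing about the barrier.

The evidence that leaked dye goes unseen is limited and qualitative, so she should compare the same regions on her paired sections. Her albumin map will not reveal when the protein arrived or whether it crossed glomerular or peritubular capillaries.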